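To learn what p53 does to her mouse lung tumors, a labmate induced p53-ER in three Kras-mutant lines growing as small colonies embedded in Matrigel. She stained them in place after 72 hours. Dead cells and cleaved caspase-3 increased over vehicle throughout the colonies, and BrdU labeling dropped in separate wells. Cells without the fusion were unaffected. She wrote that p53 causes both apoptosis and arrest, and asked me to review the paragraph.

Signals like these appear when cells activate caspases, lose membrane integrity, or stop copying DNA, and they reflect only the responses that the culture allows. That causes trouble when Kras-driven lung cells are tested solely on plastic, where p53 can arrest them without producing the apoptosis seen in matrix or tumors. Her colonies were already in Matrigel, so that source of missed killing is absent, and the straightforward reading stands.

The routine checks also hold. Staining in place retained the dead cells, and the caspase signal identifies their death as apoptotic. Death throughout small colonies is unlike the spontaneous loss found inside large ones. The unaffected control cells argue against drug toxicity, while reduced BrdU supports accompanying arrest.

I would approve the paragraph, with the culture conditions named and each line plotted against its vehicle control. Her percentages should not be read as the amount of killing in a mouse. The contrast with plastic is inconsistent between labs, so she should check monolayers herself before adding any claim that the death requires 3D growth.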